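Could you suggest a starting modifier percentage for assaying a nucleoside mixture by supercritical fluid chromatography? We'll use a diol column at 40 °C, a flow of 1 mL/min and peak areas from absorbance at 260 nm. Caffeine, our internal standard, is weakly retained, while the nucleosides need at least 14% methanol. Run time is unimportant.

Your standard will elute well ahead of your analytes, so I first asked whether anything would alter its signal alone. A shifting divisor distorts results, as in pull-downs where binding keeps more bait protein on the beads and dividing by it flatters weak binders.

With electrospray MS, peaks in CO2-rich eluent can have unsteady areas, probably because the spray pulses, and I would suggest trying a 10% start. But your areas come from an absorbance cell, so there is no spray to disturb them.

Choose the start in the usual way, low enough to retain caffeine clear of the solvent front. Begin at about 2% methanol, ramp towards 50%, and calibrate with nucleoside-to-caffeine area ratios.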